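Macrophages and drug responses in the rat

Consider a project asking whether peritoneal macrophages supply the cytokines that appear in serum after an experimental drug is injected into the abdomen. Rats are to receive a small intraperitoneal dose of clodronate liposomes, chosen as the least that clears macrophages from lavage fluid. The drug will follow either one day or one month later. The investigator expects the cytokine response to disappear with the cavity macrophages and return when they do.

Titrating against lavage identifies a dose that works in the cavity, but gives no information about its reach. In C57BL/6 mice, as little as 0.0625 mg of Liposoma liposomes by this route strips the liver of most Kupffer cells in a day. Rats need not respond identically, but a similar loss would remove another source of serum cytokines.

The chosen dose should therefore be examined in three tissues. Treat three or four rats with liposomes and an equal number with PBS. After 24 hours, enumerate macrophages in lavage, liver and omentum, recording both totals and TIM4-positive cells with reagents validated for rats.

The one-month group needs the same panel. Mouse liver regains its Kupffer cells as a TIM4-negative population, so restored numbers should not be equated with restoration of the original cells. Define Kupffer cells by other markers first, then assess TIM4 within that gate.

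Naming cavity macrophages as the cytokine source also requires a test independent of clodronate. For this project, the three-tissue pilot comes first, and any liver or omental loss is written into the interpretation of both drug challenges.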